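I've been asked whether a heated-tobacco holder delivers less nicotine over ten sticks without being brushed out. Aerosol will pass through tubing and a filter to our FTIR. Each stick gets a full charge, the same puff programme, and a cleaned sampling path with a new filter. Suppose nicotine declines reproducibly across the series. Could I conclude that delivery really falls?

A dwindling signal downstream of so much surface makes me think of molecules being caught in transit. Even the remnants of opened cells can snag added protein and distort a nuclear import assay. With heated tobacco, condensate probably builds into a nicotine sink, which would explain why later sticks can read low and late while the earliest remain trustworthy.

For that to create a trend, though, deposits must survive in the sampling path from one stick to the next. Mine won't, because the tenth meets as clean a path as the first. Residue in the holder belongs to the product being tested. I'll use all ten readings and report a reproducible decline as reduced delivery.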